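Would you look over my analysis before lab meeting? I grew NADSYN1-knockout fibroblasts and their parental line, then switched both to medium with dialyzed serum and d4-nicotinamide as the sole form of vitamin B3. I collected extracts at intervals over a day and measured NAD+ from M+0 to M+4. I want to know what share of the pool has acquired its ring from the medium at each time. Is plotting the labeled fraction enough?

Yes, that plot answers your question. Labels mislead in synthetase knockouts when nicotinic acid drives synthesis through its riboside, whose ring BST1 discards in favor of unlabeled nicotinamide. Your label is on nicotinamide itself, which NAMPT and NMNAT carry into NAD+ with the ring intact and without any need for synthetase.

After natural-abundance correction, divide the sum of M+1 through M+4 by the sum of M+0 through M+4. Be sure to include M+3, which redox reactions generate from M+4. Plot that fraction against time for both lines, showing your replicates.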